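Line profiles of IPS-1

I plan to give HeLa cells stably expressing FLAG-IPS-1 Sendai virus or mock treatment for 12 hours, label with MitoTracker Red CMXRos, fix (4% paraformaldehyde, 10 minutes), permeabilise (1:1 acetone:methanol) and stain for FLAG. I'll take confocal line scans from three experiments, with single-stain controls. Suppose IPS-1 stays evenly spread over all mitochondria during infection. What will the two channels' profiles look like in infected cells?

I start with the virus and dye, because CMXRos uptake depends on membrane potential, whereas FLAG staining does not. If Sendai infection depolarised some mitochondria, they could appear FLAG-rich and dye-poor despite uniform IPS-1. That would require marked differences between mitochondria within a cell. At 12 hours I would expect most intact cells to load adequately, with severe loss mainly in dying cells. General dimming would change peak heights without moving them, and brief labelling at ordinary dye and DMSO concentrations should disturb little.

Next I consider what fixation and solvent do. Acetone and methanol extract lipids and unbound dye, but CMXRos has a chloromethyl group that attaches it to protein thiols, so a useful fraction survives. Ten minutes in paraformaldehyde should likewise anchor IPS-1 before its membrane is extracted. Some shrinkage or dimming is likely, but neither should sort the labels onto different mitochondria. The exposed FLAG tag should remain accessible, and my single-stain controls cover bleed-through.

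Finally, IPS-1 sits on the outer membrane while the dye accumulates inside. Most mitochondria are only a few hundred nanometres wide, so confocal blur largely merges those positions, although swollen ones may show FLAG shoulders around a red centre.

I therefore expect the two profiles to rise and fall together in infected cells, much as in mock cells, with coincident peaks at mitochondria and shared troughs between them. Absolute heights may differ and FLAG peaks may be slightly broader, but there should be no systematic population of MitoTracker peaks lacking FLAG.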